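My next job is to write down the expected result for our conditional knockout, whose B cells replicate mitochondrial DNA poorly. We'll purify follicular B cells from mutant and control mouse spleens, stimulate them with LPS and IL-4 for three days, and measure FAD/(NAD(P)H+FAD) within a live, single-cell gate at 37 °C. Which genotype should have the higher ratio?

Extra deaths among the mutants would be most people's first objection, but the live gate keeps dead cells out of the measurement. What gives me pause is the timescale. My intuition comes from interrupting a healthy cell for minutes, and these cells will do all their growing with the fault in place. An interruption acts on pools that already exist. A permanent fault may determine how large they become and which other pathways take over.

My reflex would be to write that less respiration means more NADH, and hence a lower mutant ratio. Yet the controls will brighten in NAD(P)H as they activate, and the mutants may miss nearly all of that gain. With similar or greater FAD, they would come out on top, and I might decide that the knockout had failed.

I'll therefore predict that the mutants may well have the higher ratio while respiring less. I couldn't have deduced that direction. It is something these B cells can do, for reasons still unproven, and results elsewhere are inconsistent enough that I need to see it in ours.

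I'll include resting cells of both genotypes and plot the two signals separately. Aliquots will sit for 45–60 minutes in medium with or without glucose, because cells leaning on glycolysis may respond more strongly to it. After the baseline I'll add oligomycin, starting my titration near 10 µM, and read to a plateau. I expect NAD(P)H to climb in controls and hardly move in mutants, and I'll confirm any deficit by oxygen consumption.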